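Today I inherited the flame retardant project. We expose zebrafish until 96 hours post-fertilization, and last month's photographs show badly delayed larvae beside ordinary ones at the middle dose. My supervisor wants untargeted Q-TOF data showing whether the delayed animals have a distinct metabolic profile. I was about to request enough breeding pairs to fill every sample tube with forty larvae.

What would forty buy me? Possibly nothing, since a sensitive instrument can recover as many filtered features from one larva as from ten. Worse, each tube would blend delayed and ordinary animals, erasing my comparison. My replicate should be one fish with its own score.

Not every lab finds equal coverage, so I'll first try one, two and ten per tube, checking filtered counts and the metabolites I need. I'll pool only if singles clearly lose out.

Otherwise, I'll raise about 16 embryos per concentration in individual wells, with vehicle-treated siblings. After scoring and freezing survivors separately, I'll take 8–12 per condition, covering both appearances. Each gets freeze-dried, milled with beads in 500 µL of 80% isopropanol and spun down. Leftover controls will form my only pool, diluted to one larva equivalent for quality filtering and batch correction.

Then I can color the principal component plot by phenotype and see whether delayed fish separate, although that won't reveal whether the chemistry causes or follows the delay.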